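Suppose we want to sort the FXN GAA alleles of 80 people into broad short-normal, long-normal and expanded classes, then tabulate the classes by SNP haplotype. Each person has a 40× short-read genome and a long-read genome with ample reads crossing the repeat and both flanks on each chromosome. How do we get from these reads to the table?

A read crossing both flanks contains the whole tract, so its repeat count is approximately the intervening bases divided by three. Each chromosome contributes its own reads, whose consensus estimates that allele's length.

Short-read calls can miss longer normal FXN alleles, which is why precise comparisons default to deep amplicons. Here, long reads already cover both alleles, and broad classes don't require exact counts.

It follows that the existing data suffice. Call both lengths from the long-read genomes, assign the classes and tabulate them by haplotype.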